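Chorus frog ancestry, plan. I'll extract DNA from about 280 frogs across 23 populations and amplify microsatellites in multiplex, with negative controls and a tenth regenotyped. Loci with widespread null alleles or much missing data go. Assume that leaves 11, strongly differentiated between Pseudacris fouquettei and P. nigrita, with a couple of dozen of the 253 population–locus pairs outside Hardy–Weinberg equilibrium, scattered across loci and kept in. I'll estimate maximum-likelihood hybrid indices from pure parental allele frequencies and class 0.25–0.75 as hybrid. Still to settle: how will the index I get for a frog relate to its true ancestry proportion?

I'm asking the likelihood to find the mixture of two parental gene pools that best explains up to 22 allele copies per frog. With strongly differentiated loci and pure references, most of those copies are informative, so I need to consider what could push them consistently the wrong way.

The Hardy–Weinberg departures are my first thought. A couple of dozen out of 253 is about 9%, against roughly 13 pairs expected by chance at an uncorrected 5% level. Recent admixture or local structure could easily supply the remainder. A faulty marker should fail repeatedly across populations, whereas these departures are scattered, and I've already dropped loci with widespread nulls. An occasional hidden allele would move a frog's index by about 1/22, or 0.05. Substantial bias would need several loci losing the same species' alleles, and nothing here suggests that. Keeping those pairs is reasonable.

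The larger limit is that 11 loci only sample the genome. For diagnostic, unlinked markers in a later-generation hybrid with half its ancestry from each species, the standard error is roughly the square root of 0.25/22, or 0.11, and shared alleles increase it somewhat. F1s should sit more tightly around 0.5. This scatter is too small to confuse pure frogs with evenly mixed ones, but it will move some individuals across my cutoffs. First-generation backcrosses, expected at 0.25 or 0.75, will fall on either side.

So I expect the index to track true ancestry well and with little systematic bias, typically to within about 0.1 for admixed frogs, with 95% intervals of roughly ±0.2 in the middle of the range. Pure frogs should score at or near zero or one, with a slight inward bias because the scale is bounded. I'd proceed as planned, report likelihood intervals, and read the hybrid class as substantial admixture, since many later backcrosses will fall outside it.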